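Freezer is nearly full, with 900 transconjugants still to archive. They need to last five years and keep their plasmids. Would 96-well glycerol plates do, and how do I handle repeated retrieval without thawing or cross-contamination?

Yes, 96-well glycerol plates will last five years at −80 °C, and 900 strains fit in ten or eleven. Make two sets: an untouched master, ideally in another freezer, and a working copy.

Grow purified colonies with selection, since plasmids are mostly lost during growth. Mix 100 µL of fresh culture with 50 µL of 60% glycerol in polypropylene plates, leaving a few medium-only wells to reveal contamination. Apply foil rated for −80 °C, add lids, and label the plate bodies.

For retrieval:

- Keep the plate on a metal block in dry ice, and find the well on your map beforehand.
- Wipe the foil with ethanol, pierce only that well, and scrape with a fresh sterile tip. Peeling the seal can scatter frozen flakes between wells.
- Patch the hole with new foil and return the plate promptly.
- Streak onto selective agar, and confirm the plasmid by PCR before important experiments.
- Give frequently used strains their own cryovials.

For whole-plate screens, thaw a disposable copy and spin it before unsealing. If you expect frequent single picks and can afford them, barcoded screw-cap tubes in 96-format racks take a little more room but let you remove one strain at a time. Test recovery from one frozen plate before discarding the source cultures.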